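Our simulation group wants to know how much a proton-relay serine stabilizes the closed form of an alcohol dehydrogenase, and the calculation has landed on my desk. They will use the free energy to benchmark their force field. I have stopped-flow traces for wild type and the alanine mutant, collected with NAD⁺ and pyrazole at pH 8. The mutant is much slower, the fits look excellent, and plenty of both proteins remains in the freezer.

A quick conversion of these rates could count slow proton transfer as lost conformational stability. Pyrazole traps the closed enzyme by binding, deprotonating and forming an adduct. The chemistry after binding is first-order, so it can limit the mutant even at infinite pyrazole. Every tenfold error in the closure equilibrium would shift the benchmark by about 1.4 kcal/mol at room temperature.

1. I will add trifluoroethanol, which forms no adduct, and caprate, which needs no deprotonation. This matters most, because closure ahead of trap binding must have one set of constants for all three.

2. I will mix each enzyme, at about 2 µM sites, with 0.05–1 mM NAD⁺ plus varied trap, starting with 4–30 mM trifluoroethanol. I will excite tryptophan at 295 nm and detect at 320–340 nm.

3. With A as cofactor and L as trap, I will fit k_obs = k_lim[A][L]/(K_ia·K_L + K_A[L] + K_L[A] + [A][L]). An undetermined K_ia term can go, and a hyperbola suffices if L has no effect.

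4. I will compare k_lim and k_lim/K_A between proteins. A large deficit unique to pyrazole points to its chemistry, whereas agreement among traps vindicates the existing data.

5. I will follow proton release at 559 nm with 10 µM phenol red in nearly unbuffered sodium sulfate under nitrogen. A slow, trap-specific rate that matches this signal and increases with pH indicates ternary-complex deprotonation.

6. I will globally fit the fastest trap's progress curves by numerical integration, assigning each enzyme species a fluorescence factor. The implied dissociation constants should match steady-state values, and I will reject models needing very different closure constants for different traps.

7. From the fitted constants, I will calculate K = k_close/k_open and ΔΔG = −RT ln(K_mutant/K_wild-type).

The simulators should hear that this estimate assumes traps bind after closure, and that the fastest may still partly limit the rate. The approach has little testing across mutants, so my cross-checks will accompany the number.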